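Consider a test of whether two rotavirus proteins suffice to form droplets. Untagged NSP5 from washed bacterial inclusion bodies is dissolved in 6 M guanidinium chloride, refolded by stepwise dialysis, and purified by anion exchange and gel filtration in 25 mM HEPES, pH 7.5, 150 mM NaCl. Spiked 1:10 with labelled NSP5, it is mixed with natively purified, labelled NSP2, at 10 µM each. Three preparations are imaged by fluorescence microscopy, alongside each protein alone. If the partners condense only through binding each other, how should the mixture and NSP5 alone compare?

I first want to know what state NSP5 is in after refolding. Protein from inclusion bodies can retain aggregates, which might appear as bright specks or seed assemblies. But NSP5 is largely disordered, so it has relatively little structure to recover, and gel filtration separates its soluble oligomers from large aggregates. To confuse the comparison, enough material would have to aggregate afterwards to resemble a field of droplets. That seems unlikely with fresh protein at 10 µM in this buffer, and it would show up in the NSP5-only sample.

Bacterial nucleic acid is a subtler possibility, because NSP2 binds RNA and a contaminant could promote condensation only on mixing. The single-protein controls would not exclude that. However, washing, dissolution in 6 M guanidinium chloride, anion exchange and gel filtration together should leave little nucleic acid with NSP5. Driving bulk condensation would probably need enough to raise the A260/A280 ratio noticeably. I would check that ratio on both proteins before labelling, particularly the natively purified NSP2, but I have no reason to expect contamination to dominate.

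Dyes can also add stickiness, but only about a tenth of the NSP5 is labelled, and the same labelled proteins are present in the controls. I would expect at most a modest shift in the condensation threshold.

If condensation depends on the partners binding each other, I expect the mixture to form round, micrometre-scale droplets containing both labels, which grow and fuse over minutes. NSP5 alone at the same 10 µM should remain evenly fluorescent, with at most an occasional speck, and NSP2 alone should also stay diffuse. That contrast across three preparations would support the conclusion that the two proteins suffice to form droplets under these conditions.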